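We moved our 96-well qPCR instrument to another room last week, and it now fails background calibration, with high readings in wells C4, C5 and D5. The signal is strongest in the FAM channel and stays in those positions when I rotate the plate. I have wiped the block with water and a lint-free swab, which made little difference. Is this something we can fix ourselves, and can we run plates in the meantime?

Yes, you can probably fix this yourselves. A signal that stays put when the plate rotates belongs to the instrument, and three adjacent wells bright in FAM suggest fluorescent residue, such as spilled reaction mix or marker ink. Water alone often won't shift it.

Check your manual's cleaning instructions, then work through these steps with the instrument unplugged and the block cool:

- Inspect the wells with a torch for debris dislodged by the move.
- Pipette a little 95% ethanol into each, work it up and down, remove it and swab. Rinse with deionised water, dry fully and rerun the background with a fresh plate.
- If the signal persists, repeat with 10% bleach where permitted, rinsing several times because it corrodes.
- If nothing changes, inspect the heated lid openings or optical window above those wells, cleaning only what is user accessible.

Falling readings mean the cleaning is working. If they don't budge, send the background data to the service engineer, since the internal optics may need attention.

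Meanwhile, you can run routine research plates if the software accepts the previous calibration and the other wells pass. Leave those three and their neighbours unused, and check a known standard first. Hold diagnostic or irreplaceable samples until calibration passes. Some models also need region of interest and uniformity calibrations after a move, so check yours.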